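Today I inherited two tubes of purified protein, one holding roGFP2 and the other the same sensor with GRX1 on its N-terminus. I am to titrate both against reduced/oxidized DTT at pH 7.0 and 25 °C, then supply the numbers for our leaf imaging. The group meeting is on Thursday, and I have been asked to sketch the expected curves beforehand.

A titration midpoint belongs to the whole protein, including anything attached. I would instinctively draw identical curves, since glutaredoxin is a catalyst, but fusion can change the stability of the sensor's disulfide. I will sketch free roGFP2 near −280 mV and the fusion near −290 mV. Evidence for that gap is thin, so I will run replicates side by side, fitting each protein's oxidized fraction, OxD, to E = midpoint + 12.85 ln[OxD/(1 − OxD)]. If the gap repeats, I will keep it. Giving the fusion the free value would make our leaves look about 10 mV too oxidized.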